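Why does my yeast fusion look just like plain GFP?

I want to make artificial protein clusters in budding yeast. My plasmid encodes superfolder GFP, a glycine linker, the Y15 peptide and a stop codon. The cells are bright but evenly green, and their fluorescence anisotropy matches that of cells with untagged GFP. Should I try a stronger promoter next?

Best answer: Move the tag first. Y15 can assemble poorly when it ends the protein, which would explain your unchanged anisotropy. Build Y15-linker-GFP, or insert an HA epitope between Y15 and the stop codon. The evidence is limited and comes from mammalian cells, so compare both with your original at matched expression in yeast. Look for lower anisotropy, caused by energy transfer between clustered fluorophores. Visible dots also seem to need cargo that oligomerizes, as superfolder GFP weakly does, so a strictly monomeric replacement could cluster and still look evenly green.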